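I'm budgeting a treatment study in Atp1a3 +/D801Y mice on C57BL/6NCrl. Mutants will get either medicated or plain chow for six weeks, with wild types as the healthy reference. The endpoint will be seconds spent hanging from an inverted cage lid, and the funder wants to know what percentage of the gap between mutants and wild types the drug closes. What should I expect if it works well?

Expect an uninterpretable percentage, because even untreated mutants show no significant gap in lid time. They move less and sometimes hook their hind paws and wrap their tails, which probably helps them stay on. They do fall much sooner from a thin rod.

Before dosing, film their lid holds and test the same mice on a metal rod (3 mm by 36 inches, between posts 24 inches above padding). Allow three trials of up to 60 seconds, scoring arrival at a post as success. Once you confirm the rod gap, size the study on it, and describe any rescue as improved motor performance rather than restored strength.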